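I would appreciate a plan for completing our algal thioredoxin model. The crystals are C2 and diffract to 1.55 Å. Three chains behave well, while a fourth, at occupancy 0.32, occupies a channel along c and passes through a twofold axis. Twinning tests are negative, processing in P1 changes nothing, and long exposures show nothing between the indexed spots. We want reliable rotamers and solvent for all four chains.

Such data arise when sites hold one orientation, its symmetry-related alternative or nothing, without long-range order. Diffraction averages them, and no contour level will separate the superimposed molecules. Build in an ordered equivalent instead.

1. Triple c, checking that the C2 operators give clash-free packing with both orientations and a vacancy. Copy the ordered chains by one and two original c translations, include the fourth once, and make everything fully occupied.
2. Run REINDEX with (h, k, 3l).
3. Extend the free-R flags to every reflection, including unmeasured ones, preserving existing assignments. This is the essential step, because REFMAC5 then supplies calculated map terms that separate the molecules.
4. Rebuild in Coot. Each round, regenerate the translated chains from one corrected copy and refine with NCS restraints.
5. Collapse to the measured cell, delete duplicates, and set the fourth chain and its solvent to 0.33. Refine once against the original data and deposit, supplying the supercell files as support.

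Two-thirds of the map terms come from your model, so distrust the attractive fit and validate rotamers throughout. Experience is limited to one structure, so check R-free and difference density after collapsing.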